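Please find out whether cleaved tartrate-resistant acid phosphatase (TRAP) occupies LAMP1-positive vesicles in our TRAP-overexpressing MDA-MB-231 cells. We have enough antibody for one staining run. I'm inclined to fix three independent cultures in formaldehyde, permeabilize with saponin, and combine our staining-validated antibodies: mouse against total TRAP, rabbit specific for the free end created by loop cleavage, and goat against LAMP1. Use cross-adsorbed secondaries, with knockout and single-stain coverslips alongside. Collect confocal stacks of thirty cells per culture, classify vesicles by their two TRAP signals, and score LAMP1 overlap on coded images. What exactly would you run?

My main concern is whether I can tell cleaved TRAP from its precursor, which overexpression could leave abundant throughout the secretory pathway. If I were inferring cleavage from a weak or missing signal, I would be uneasy. But the rabbit antibody recognizes an end that exists only after cleavage, so it gives positive evidence. A vesicle with both TRAP signals contains cleaved enzyme, possibly alongside precursor, and my question doesn't require their proportions.

Could the preparation hide a real signal? The TRAP epitopes are luminal, but saponin generally opens endosomal and lysosomal membranes well enough after formaldehyde while preserving LAMP1, and these antibodies are validated for staining. I see little reason to gamble my only run on another detergent. The two TRAP antibodies might hinder each other, though that would more likely distort their ratio than erase the cleaved signal.

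False overlap is the other risk. The knockout will expose nonspecific TRAP staining, the single stains will expose bleed-through, and cross-adsorbed donkey secondaries suit all three primaries, including the goat. Crowded vesicles near the nucleus may merge optically, but stacks let me judge individual objects in three dimensions, including TRAP lying inside a LAMP1 ring. I expect enough separable vesicles in thirty cells per culture. Overexpression might itself send TRAP to lysosomes, but these overexpressing cells are the ones I am asking about.

I'll run it as planned, with three formaldehyde-fixed cultures, saponin present through the antibody steps, the three primaries together, and knockout and single-stain coverslips alongside. From the coded stacks, I'll report for each culture the fraction of cleaved-TRAP vesicles that are LAMP1-positive. Signal above the knockout background within those vesicles in all three cultures will support the conclusion that cleaved TRAP occupies them, wherever the cleavage took place.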